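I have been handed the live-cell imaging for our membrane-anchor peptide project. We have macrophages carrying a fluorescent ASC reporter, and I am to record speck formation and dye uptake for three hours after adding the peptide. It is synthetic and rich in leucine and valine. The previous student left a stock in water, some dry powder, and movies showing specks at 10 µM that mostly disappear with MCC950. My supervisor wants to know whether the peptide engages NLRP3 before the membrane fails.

Most people would vortex the old stock and start filming at 10 µM. However, such a hydrophobic peptide may be largely suspended in water, and macrophages that swallow microparticles can activate NLRP3. I could end up timing particle uptake while underestimating the dissolved peptide's activity. Switching from ELISA to imaging offers no protection, and warming or diluting the stock may leave the particles intact.

I will therefore dissolve the dry powder in neat DMSO at 1 mM. My pilot will span 0.1–10 µM, with close spacing at 1 µM and below. Every chamber, including vehicle, will contain 1% DMSO, once I know the cells tolerate it.

Before filming, I will examine cell-free dilutions at 200× against vehicle and a soluble peptide. Next I will image both preparations with and without an hour in 2 µM MCC950, including nigericin controls. If only the particulate one gives inhibitor-sensitive specks, I should suspect an artefact.

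The precedent is a single peptide, and labs disagree about it, so my own paired movies must test this.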